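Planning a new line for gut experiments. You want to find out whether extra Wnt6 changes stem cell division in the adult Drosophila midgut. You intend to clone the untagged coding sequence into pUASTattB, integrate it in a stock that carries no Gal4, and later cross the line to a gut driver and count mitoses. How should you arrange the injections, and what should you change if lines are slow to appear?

Change the vector before you inject. Untagged Wnt6 in standard pUASTattB can kill injected animals as larvae or pupae, even without Gal4. So can Wg, Wnt2, Wnt4 and Wnt10. Where this occurs, thousands of embryos can yield no line. Rearing at 18°C, diluting the DNA to 40 ng/µL and swapping between ZH-21F and ZH-86Fb all fail to save them.

1. Clone Wnt6 into pJFRC81-Insulated-GGA. Request it by that whole name, since plain pJFRC81 is a different plasmid.
2. Integrate at ZH-86Fb. This pairing yields lines for all seven untagged fly Wnts. Build anything you will compare with Wnt6 in the same way.
3. Inject about 200 to 300 embryos, alongside a batch receiving a harmless insert, such as GFP, in the same vector and site. Labs differ in their outcomes, with some obtaining working Wg lines from pUASTattB, so measure how your own construct behaves.
4. Count larvae, pupae and adults in both groups. Cross the adults and count the founders, meaning those that give transgenic offspring.
5. Compare the groups before ordering a repeat. If both do badly, examine the DNA preparation, injection technique and food. If Wnt6 loses far more larvae or pupae and gives no founders, stop injecting it.
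6. If you need to redesign, start with the Drosophila synthetic core promoter or a stop cassette that a recombinase can remove. Either might help, so put the new construct through the same counts.
7. Once you have lines, see whether homozygotes survive, and balance any line in which they do not. Measure Wnt6 expression with and without Gal4 before scoring mitoses, since an insulated transgene is not necessarily silent.

For the midgut project, order one batch of Wnt6 in pJFRC81-Insulated-GGA at ZH-86Fb and one of the matching GFP control.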